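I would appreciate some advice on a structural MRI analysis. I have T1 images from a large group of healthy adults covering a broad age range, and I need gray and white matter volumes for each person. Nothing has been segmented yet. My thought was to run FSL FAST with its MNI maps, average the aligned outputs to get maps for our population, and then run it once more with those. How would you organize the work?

A quick result from that pipeline could overstate white matter and understate gray while looking entirely convincing. MNI priors can bias FAST even if they merely start it off, and your population maps would pass some of that bias to the second run. Here is what I would do, with steps 2 and 5 mattering most.

1. Divide people into age groups spanning five years, or ten if numbers are tight.
2. Leave priors out of the first segmentation altogether. Work on bias-corrected, skull-stripped images in native space and save the partial volume estimates. Check that no mistake, such as calling lesions gray matter, keeps recurring.
3. Make a template for each group. Equalize gray matter intensity across scans, register rigidly to MNI to retain size, and average. Then cycle through nonlinear registration and averaging, coarse first and fine later, until the root mean square difference from one template to the next flattens.
4. Send each person's partial volume estimates through their last transform, and average one tissue at a time. These are your priors.
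5. Register each group's priors to its members and rerun FAST, giving the images to `-A` and the transform to `-a`. Set `-P` so that they inform the final labels too. Without it, you may do no better than with young-adult priors.

Reserve some scans for manual labeling and keep them out of the averages. Process them your new way, without priors, and with MNI seeding. Compare each automatic mask A with its manual mask B using Dice, 2|A∩B|/(|A|+|B|), and subtract manual from automatic volume to see the direction of error. Do this separately for gray and white matter, as your advantage over using no priors may be confined to gray.

That check is worthwhile because the evidence is modest, especially at older ages. If you cannot obtain manual labels, disagreement among pipelines will show that priors matter, but cannot identify the accurate one.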